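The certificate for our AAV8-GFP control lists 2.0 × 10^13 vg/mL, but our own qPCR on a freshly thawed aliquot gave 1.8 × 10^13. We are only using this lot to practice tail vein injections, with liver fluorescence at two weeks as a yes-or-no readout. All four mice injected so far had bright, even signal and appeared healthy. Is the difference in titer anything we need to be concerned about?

No, those titers agree. A 10% difference is only about 0.15 of a qPCR cycle, which is within the normal scatter between replicate wells. AAV titers can differ twofold between labs because of standards and sample preparation, and four healthy mice with bright, even liver signal show that the lot does what you need.

Keep calculating doses from the certificate value, note your own result in the lot record and carry on practicing. There is no need to retiter. A thawed aliquot will keep at 4°C for a week or two, which saves refreezing it between sessions.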